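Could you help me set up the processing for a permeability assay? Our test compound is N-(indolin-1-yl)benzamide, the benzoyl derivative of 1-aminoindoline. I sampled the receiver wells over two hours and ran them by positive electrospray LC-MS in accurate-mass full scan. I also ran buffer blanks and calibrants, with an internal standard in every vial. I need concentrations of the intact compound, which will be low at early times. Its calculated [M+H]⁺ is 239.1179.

Positive electrospray signals usually arise when a molecule gains a proton as it passes from charged droplets into the gas phase. An easily oxidised amine can also lose two hydrogens, in the source or beforehand, and then appear mainly 2.0157 Da below the expected value. That is a concern for free N-aminoindolines. In your compound the amino group is acylated, as it is in indapamide, which is measured normally as [M+H]⁺. The routine plan therefore fits.

1. Extract m/z 239.1179, beginning with ±0.003 Da and adjusting for your instrument's mass error.
2. Take the retention time from a calibrant, and check that the blanks have no interfering peak.
3. Plot the ratio of analyte area to internal standard area against concentration, using calibrants in receiver buffer.
4. Set the quantification limit at the lowest level with acceptable accuracy and precision, and flag early samples that fall below it.
5. Convert the remaining ratios to concentrations, allowing for any buffer replaced during sampling when you calculate transport.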